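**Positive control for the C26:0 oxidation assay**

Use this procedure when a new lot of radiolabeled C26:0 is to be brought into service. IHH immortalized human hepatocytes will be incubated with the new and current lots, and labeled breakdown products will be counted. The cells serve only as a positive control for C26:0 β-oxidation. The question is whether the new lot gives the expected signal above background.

The counts arise when peroxisomes shorten labeled C26:0 and release water-soluble products. IHH cells can mislead when an assay depends on PTS2 protein import, as phytanic acid α-oxidation and plasmalogen synthesis do, because one IHH-A5 stock is known to lack the receptor PEX7. Here they only need to oxidize C26:0, which even affected cells do normally.

1. Seed replicate wells from one culture, so that both lots meet equivalent cells.
2. Prepare both lots at the same concentration and specific activity, so that their counts are comparable.
3. Include cell-free blanks for each lot, because soluble labeled impurities raise the background.
4. Incubate within the assay's linear range, so that product reflects rate.
5. Stop the reactions and separate products from unused fatty acid, which would otherwise swamp the signal.
6. Count, subtract the blanks, and divide by incubation time and cell protein to allow for differences between wells.

Keep IHH as the positive control with no added import test, and accept the lot if it meets the usual limits.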